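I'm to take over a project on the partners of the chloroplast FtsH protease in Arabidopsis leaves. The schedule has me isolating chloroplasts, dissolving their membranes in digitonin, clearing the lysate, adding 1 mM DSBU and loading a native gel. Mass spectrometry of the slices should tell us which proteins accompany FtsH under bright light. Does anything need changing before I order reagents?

The key step is to solubilize gently in digitonin, so that FtsH still has its partners when the cross-linker arrives.

I do know of a case in which digitonin and DSBU go badly together. When Arabidopsis chloroplasts are cross-linked before any detergent touches them, the protein signal fades as the DSBU concentration climbs. If I were working in that order and chasing large assemblies, I would keep DSBU near 1 mM, extract with 1% SDS and give the masses as apparent.

On my schedule, though, DSBU meets a cleared lysate. The proteins are already in solution, and cross-linking at that stage doesn't deplete the lane. Swapping in SDS would actually hurt, since it would pull the complexes apart before they could be linked.

I can therefore handle the bright-light and control samples in the ordinary way, looking for proteins that share the FtsH profile and for linked peptides connecting them. I'll order the digitonin and follow the schedule as written.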